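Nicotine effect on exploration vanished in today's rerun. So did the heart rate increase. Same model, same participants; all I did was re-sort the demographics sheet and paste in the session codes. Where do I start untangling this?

Start with the join between the demographics sheet and the session codes. My bet is that the codes were pasted in the old row order after you sorted, so some people now have nicotine and placebo swapped. Nicotine raises heart rate reliably, and losing that too points strongly to scrambled labels.

1. Save a copy of the current files, then recover the earlier sheet from version history or a backup. Rerun with that. If both effects return, you have isolated the problem to the edit. A simple paired heart rate comparison is enough for a first look, without waiting for the model.

2. Compare the old and new sheets by participant ID, and check each person's drug order against the original randomisation or pharmacy list. If only the codes disagree, the paste was misaligned. If age and sex disagree too, the sort probably covered only some columns, and your covariates are also scrambled.

3. If the sheet is correct, see how the script reads it. Anything that attaches conditions by row position will break after a perfectly good sort. Watch for IDs sorted as text, which puts 10 before 2.

4. If the order is fine, inspect the pasted values. Codes of 1 and 2 might mean visit number in one file and drug in another, while stray spaces or lost leading zeros can silently drop rows. Compare the counts per condition between runs.

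Plotting each person's nicotine minus placebo heart rate, old against new, is a useful shortcut if this is a crossover. Swapped participants will have exactly the same difference with the opposite sign.

To repair it, keep the allocation list in its own read-only file and merge in code on participant ID and session, checking that every session matches exactly once. If the old sheet is gone, rebuild from the dosing records. Let those records decide which version is right, since the original run could also have been the mislabelled one.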